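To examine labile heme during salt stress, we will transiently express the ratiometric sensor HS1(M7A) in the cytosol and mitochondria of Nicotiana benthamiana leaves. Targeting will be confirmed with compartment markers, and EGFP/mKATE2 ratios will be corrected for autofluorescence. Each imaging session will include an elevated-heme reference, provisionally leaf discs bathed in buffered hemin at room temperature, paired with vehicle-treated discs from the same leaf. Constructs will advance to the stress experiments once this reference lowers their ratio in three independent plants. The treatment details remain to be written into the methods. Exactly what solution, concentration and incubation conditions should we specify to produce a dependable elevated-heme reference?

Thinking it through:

The reference must raise heme inside both compartments, or a working construct could be rejected. Bathing discs in hemin is doubtful on that count. The cuticle restricts entry, and hemin aggregates at the acidic pH of the apoplast and sticks to walls and membranes. Infiltration bypasses the cuticle but does not ensure delivery to the cytosol, much less to mitochondria. Raising the dose adds light absorption and oxidative injury that vehicle discs lack, so even a falling ratio could mislead.

Feeding 5-aminolevulinic acid is more promising, although findings on both treatments vary among laboratories. This small, soluble precursor enters leaf cells readily and bypasses the limiting step of tetrapyrrole synthesis, letting heme arrive by its normal routes. It also builds up photosensitizing intermediates, so incubation must be dark. Moreover, protochlorophyllide and protoporphyrin emit near mKATE2, and their fluorescence could lower the ratio without any heme binding. Background measured in vehicle discs would miss this.

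The methods should therefore replace the hemin bath with fresh 1 mM 5-aminolevulinic acid in 10 mM MES, adjusted to pH 6.0 with KOH after dissolution. Discs should be gently vacuum infiltrated, floated on the same solution for 16 hours at 22°C in darkness, mounted under dim green light and imaged promptly. Paired discs receive buffer with identical handling. These are reasoned starting conditions, with moderate confidence for the cytosol and less for mitochondria, where a sensor already near saturation would barely respond.

Two precautions make the result interpretable. Autofluorescence should be subtracted using identically fed discs agroinfiltrated with empty vector, and the reference should be accepted as dependable only after an initial test shows that the ratio falls for HS1(M7A) but not for a similarly targeted version unable to bind heme.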